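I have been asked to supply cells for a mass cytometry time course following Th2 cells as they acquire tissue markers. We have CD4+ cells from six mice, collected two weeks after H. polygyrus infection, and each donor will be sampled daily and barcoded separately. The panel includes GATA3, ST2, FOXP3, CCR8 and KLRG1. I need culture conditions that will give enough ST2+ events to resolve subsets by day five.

These events arise when infection-primed Th2 cells receive a tissue signal, so my culture determines what the instrument can find. Human IL-2 (100 U/mL) with mouse IL-33 (25 ng/mL) from day zero is sufficient to produce the resident-like phenotype. I must keep anti-CD3/CD28 out, since routine activation would leave ST2+ cells both rarer and fewer despite the IL-33. There is no need to order IL-4 or anti-IFN-γ. Should events be scarce, TSLP will raise yield only alongside IL-25 (25 ng/mL each), although the resulting cells are less well characterized.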